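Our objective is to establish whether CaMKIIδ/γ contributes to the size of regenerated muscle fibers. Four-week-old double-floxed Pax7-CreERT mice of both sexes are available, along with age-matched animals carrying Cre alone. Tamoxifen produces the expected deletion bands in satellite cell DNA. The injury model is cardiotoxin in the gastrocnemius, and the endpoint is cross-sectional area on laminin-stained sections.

The endpoint will be measured after a second injury, with the first serving to deplete CaMKII. Dormant satellite cells can hold this protein for three months or longer after losing the genes, which biases a single injury toward no effect. Proliferation during repair should dilute it.

Both genotypes will receive six daily tamoxifen doses, followed by weekly doses until the first injury at week 8. At week 16, a separate cohort will supply myoblasts from regenerated muscle for western blotting. Only when mutant cells show protein loss relative to controls will the other mice be reinjured in the same muscle. A remaining band will prompt checks for fibroblasts and unrecombined cells.

Tissue will be collected at week 18. Anticipating a reduction of a little over a tenth, we will start with eight mice per group and compare per-mouse means from whole sections, accounting for sex. Fiber size and Pax7-positive counts before reinjury will reveal existing deficits. We will not claim a stem-cell-specific defect, because rebuilt fibers also carry the deletion. Since support for persistence is thin, we will also blot fresh satellite cells at week 8.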